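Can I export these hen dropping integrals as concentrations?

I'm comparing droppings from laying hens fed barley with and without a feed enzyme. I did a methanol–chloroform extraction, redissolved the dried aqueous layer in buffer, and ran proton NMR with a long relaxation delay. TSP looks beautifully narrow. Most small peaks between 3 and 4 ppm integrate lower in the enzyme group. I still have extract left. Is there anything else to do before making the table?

Exporting now could credit the enzyme with lowering metabolites when only the background changed. These extracts can carry broad, variable signal at 1–5 ppm that pads every window, especially around small peaks. Narrow TSP and long delays don't exclude it.

Overlay the spectra at identical scale. If the floors fan out, ideally ultrafilter everything. Use 3 kDa units, washed ten times to get rid of glycerol, at 14,000 × g for 30 minutes at 4 °C.

Failing that, filter matched aliquots from both feeds. In each phased, unfiltered spectrum, replace every point with its height above the lowest point within W Hz either way. Then subtract the average of the result's peak-free first sixteenth.

Try W = 175 Hz first, but that rat setting works less well for chickens, so tuning against your filtrates matters. Going too narrow eats peaks, and going too wide leaves humps. Use the best match for all birds, skip the widened water region, and integrate again.

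Believe effects that survive nearby widths and filtration. Validation is thin, so use standard addition too, particularly for sugars.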